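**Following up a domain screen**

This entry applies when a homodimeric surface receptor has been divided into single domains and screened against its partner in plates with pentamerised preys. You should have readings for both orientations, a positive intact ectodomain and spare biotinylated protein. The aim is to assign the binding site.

1. Take every domain to surface plasmon resonance, including double negatives, because plates can miss one with near-intact affinity. How often is unknown.
2. Immobilise fragments, intact ectodomain and tag-only reference at equal molar levels, so that responses are comparable.
3. Titrate freshly gel-filtered monomeric partner, because aggregates inflate affinity.
4. Assign the main site wherever binding is specific, saturable and near intact strength, since that outweighs a blank well.
5. Build adjacent pairs or forced dimers only after universal negatives and checks of folding and oligomeric state, as the cloning may prove unnecessary.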